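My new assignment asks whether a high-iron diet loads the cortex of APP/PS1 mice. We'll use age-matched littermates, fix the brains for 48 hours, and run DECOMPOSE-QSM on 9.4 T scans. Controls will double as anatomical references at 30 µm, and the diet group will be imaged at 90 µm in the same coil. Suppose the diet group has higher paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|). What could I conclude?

Brain iron rises with age, but matching the littermates takes care of that.

Treatment, though, coincides exactly with how finely the measurement is made. Wherever a model separates opposing signals from objects near its resolution limit, changing that limit can change the share given to each. An instrument setting can then pass for a treatment effect.

Here the objects are mainly diamagnetic plaques, most narrower than 70 µm. Large voxels dilute them and sample their fields badly, which is probably what upsets the split. It's tempting to argue that blurring could only weaken both components, so that any increase must be real. I could end up crediting the diet with iron it never delivered.

In fixed amyloid-bearing cortex, coarsening from 30 to 90 µm by itself raises mean PCS and lowers mean |DCS|. My supposed result would therefore establish nothing about diet. I need to crop the controls' k-space to 90 µm at an unchanged field of view and redo unwrapping, background removal, per-echo inversion and decomposition, holding physical kernel sizes constant. Then I'll compare matched regions with vessels excluded. If the PCS excess survives at equal resolution, I'll check it against ferritin staining before calling it iron.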